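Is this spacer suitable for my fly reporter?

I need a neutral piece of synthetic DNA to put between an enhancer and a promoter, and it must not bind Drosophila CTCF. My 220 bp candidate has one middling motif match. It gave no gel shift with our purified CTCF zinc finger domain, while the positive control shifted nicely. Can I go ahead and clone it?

Your result is inconclusive, because fly CTCF's eleven fingers alone can miss sites that the entire protein binds. Your positive control only shows that the fragment binds that particular sequence. Express full-length GST-CTCF in E. coli, where it can be made in active form, and check that it is intact (roughly 120 kDa). Repeat the assay over a range of amounts, beginning at 0.2 µg, with GST-only and unrelated-DNA controls. Accept the spacer as a non-binder only if it stays unshifted throughout while your known site shifts.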